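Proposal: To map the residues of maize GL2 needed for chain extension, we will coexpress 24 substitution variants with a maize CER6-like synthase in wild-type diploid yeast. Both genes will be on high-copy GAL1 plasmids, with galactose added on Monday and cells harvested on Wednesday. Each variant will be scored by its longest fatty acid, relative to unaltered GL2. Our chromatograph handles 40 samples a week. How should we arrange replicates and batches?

Review: The schedule assumes that the reference protein will display its full activity under the one culture regime chosen. When assay conditions hold a reference below the step being studied, intact and defective versions stop at the same place, and replication only makes their agreement more precise.

That is the prospect here. After two days under GAL1, maize synthase and accessory pairs make about twice as much very long chain fatty acid, but nothing past the host's own 28:0. Unaltered GL2 would thus have the same longest product as a dead variant, and weeks of samples could identify no essential residue.

Whether GL2 appears to lengthen chains depends on how it is expressed: the pairs do produce 30:0 with the constitutive GPD promoter, glucose and a 72-hour culture. Since the responsible factor is unknown, change all three before building the variants. Keep the diploid, grow in selective medium at 30°C, and move the harvest to Thursday. Spend the first week confirming that unaltered GL2 with the synthase gives 30:0, and that empty vector and each gene alone do not. Then run three weekly batches of eight variants plus those four reference strains, all in triplicate, making 36 samples each. Reserve further time to retest apparent losses of extension in a second diploid.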